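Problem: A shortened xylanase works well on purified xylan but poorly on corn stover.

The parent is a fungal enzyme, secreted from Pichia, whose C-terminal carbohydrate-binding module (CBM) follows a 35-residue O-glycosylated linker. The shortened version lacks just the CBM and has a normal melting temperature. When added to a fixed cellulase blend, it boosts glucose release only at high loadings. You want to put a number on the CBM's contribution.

Most people first divide the mutant's required dose by the parent's and credit everything to the CBM. That can overstate the benefit severalfold, because the remaining glycosylated linker may itself handicap the enzyme on biomass. Good stability and xylan activity do not exclude this.

The remedy is to express the catalytic domain alone in the same host. Locate its final helix in a model and stop a few residues later, before the Ser/Thr-rich region. Cutting closer may destabilize it. Measure all three melting temperatures, work well below the lowest, and lengthen the new construct if it proves unstable.

Titrate all three by moles over at least a hundredfold range, with closely spaced low doses. Interpolate the dose D giving equal glucose at a fixed time, using several targets and estimating uncertainty. D(domain)/D(parent) is the net benefit of CBM and linker. D(domain plus linker)/D(domain) is the leftover linker's effect. If that clearly exceeds one, report both, with the net benefit first.

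Findings vary between laboratories, so check on your own substrate and solids loading.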